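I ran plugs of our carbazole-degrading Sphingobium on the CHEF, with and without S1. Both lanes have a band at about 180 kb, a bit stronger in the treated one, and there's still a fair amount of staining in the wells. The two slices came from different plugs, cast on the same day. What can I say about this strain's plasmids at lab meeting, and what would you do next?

You can report at least one probable plasmid of about 180 kb, topology unresolved. It could be linear, but I'd bet on a circle, some of which broke during preparation. The stronger S1 band may just reflect different plug loading, or a second, similarly sized circle that stays in the well until S1 opens it. Stained wells are normal, mostly trapped chromosome, and you haven't excluded other plasmids.

1. Split one plug between buffer alone and 0.1, 1 and 10 units of S1 (37°C, 15 minutes), including a known circular plasmid control. Clear strengthening with S1 supports a circle, but can't tell one plasmid from two.
2. Repeat with different switch times. Linear DNA keeps its apparent size, whereas supercoils shift against the ladder.
3. Check for small plasmids on an ordinary gel.
4. Blot both lanes with a carAa probe, wells included, to locate the carbazole genes, or use long reads to settle number, location and topology together.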